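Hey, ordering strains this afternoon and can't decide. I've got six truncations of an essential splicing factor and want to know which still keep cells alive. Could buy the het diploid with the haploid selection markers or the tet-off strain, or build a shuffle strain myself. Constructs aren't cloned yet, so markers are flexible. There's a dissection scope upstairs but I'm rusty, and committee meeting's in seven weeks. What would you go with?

I'd buy the het diploid and use it to make a shuffle strain. Once that exists, each truncation takes one transformation and a 5-FOA plate, and you're testing against a true null without dissecting.

Clone the full-length gene with about 500 bp upstream and 300 bp downstream into a URA3 CEN vector such as pRS416. Transform the diploid, sporulate for five to seven days at 25°C, and plate on haploid selection medium with 200 µg/ml G418 and no uracil. Use monosodium glutamate as the nitrogen source, because ammonium sulfate weakens G418 selection. Keep two isolates that check out by PCR and fail to grow on 5-FOA.

Meanwhile, clone the truncations with the same promoter and terminator and a small tag. Check the diploid's genotype before choosing their marker, since the usual haploid selection cassette takes up both LEU2 and HIS3. A natMX CEN vector avoids the clash. Transform alongside tagged full-length and empty vector controls, grow overnight with uracil, and spot tenfold dilutions on 1 g/l 5-FOA. Score after three to five days at 30°C, then test survivors at 16, 25 and 37°C, as splicing mutants are often cold or heat sensitive. Allow about five weeks altogether.

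If time gets tight, put the truncations straight into the diploid and select haploids, which gives a quicker answer with more background. Weak rescue can get lost on those plates, though not in every setup, so check negatives by dissecting about twenty tetrads each before calling them dead. Tet-off is better if you want to measure splicing after depletion, but leaky expression can make a dead truncation look viable.

Run a western before shuffling, so you can tell the committee whether the dead truncations were actually expressed.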